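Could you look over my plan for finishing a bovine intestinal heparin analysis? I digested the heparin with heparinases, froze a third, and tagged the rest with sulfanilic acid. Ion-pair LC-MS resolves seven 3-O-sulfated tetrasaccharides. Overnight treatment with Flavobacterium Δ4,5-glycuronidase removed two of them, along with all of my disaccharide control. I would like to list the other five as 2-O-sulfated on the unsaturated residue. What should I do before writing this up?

Hold those five assignments. Such tetrasaccharides often withstand glycuronidase with a free 2-OH, however well your control digests. The low 6-O-sulfation of bovine intestinal heparin probably makes this worse. Only your two cleaved peaks are informative, and they support a free 2-OH.

Make Δ4,5 2-O-sulfatase your deciding experiment. Take 100 µL of tagged digest, dilute it three- to fivefold with 5 mM sodium phosphate at pH 7.0, and give it 20 milliunits of sulfatase alone for 24 hours at room temperature. Run an untreated aliquot and, if available, a known 2-O-sulfated tetrasaccharide.

Using 265 nm and MS, match each shrinking peak to a growing one that is 79.96 Da lighter and elutes elsewhere. It may be another of your seven. Unchanged peaks probably lack the sulfate.

Then thaw your untagged portion and collect diode-array spectra alongside known compounds of both kinds. Terminal 2-O-sulfation pulls the maximum near 232 nm down about 2 nm. Publish assignments where the tests agree, and mark the others tentative. Don't insist that glycuronidase cleave the desulfated products, since they can resist too.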